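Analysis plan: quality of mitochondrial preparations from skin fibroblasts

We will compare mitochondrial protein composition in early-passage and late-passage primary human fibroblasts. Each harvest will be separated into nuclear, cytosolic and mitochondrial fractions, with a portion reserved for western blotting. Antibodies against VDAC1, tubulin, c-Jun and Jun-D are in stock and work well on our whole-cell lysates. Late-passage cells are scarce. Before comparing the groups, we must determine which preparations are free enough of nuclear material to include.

**Choice of marker.** We will purchase a histone H3 antibody and base all decisions about nuclear contamination on it. Our stocked Jun antibodies are unsuitable, however well they perform on lysates, because c-Jun and Jun-D are also found in the mitochondria of some human cells and can bind mitochondrial DNA. Excluding samples on those bands could waste clean, scarce material. We will likewise avoid CREB, STAT3, RelA, MEF2D, estrogen receptor beta and the glucocorticoid receptor, all of which have been reported in mitochondria.

**Preparation.** Homogenates will be cleared of nuclei for 7 minutes at about 720 × g. Only the uppermost 70% of each supernatant will go forward to the mitochondrial spin, which will last 12 minutes at 10,000 × g.

**Blotting.** The three fractions from a harvest will run side by side at 16 µg each. Electrophoresis will end with the dye front still in the gel, and we will use 0.2 µm membranes, since H3 runs at roughly 17 kDa. Every blot will be probed for H3, VDAC1 and tubulin.

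**Decision rules.**

1. A blot lacking strong nuclear H3 is uninformative and will be repeated.
2. A mitochondrial sample will be included if it shows VDAC1 enrichment, faint tubulin, and H3 that is undetectable or barely discernible after long exposure.
3. A sample with evident H3 will receive another low-speed spin and be retested, or be replaced by a more gently homogenized harvest.
4. Neither c-Jun nor Jun-D will be grounds for exclusion. We will apply no Jun threshold or correction, because no mitochondrial baseline is established.

**Limitations.** Evidence on which cell types carry mitochondrial Jun proteins is limited, and expression level is not a reliable guide. Any replacement nuclear marker will first be compared with H3 in our own fibroblasts. Passing these criteria does not exclude endoplasmic reticulum or other organelles, so any new claim of mitochondrial residence will require separate confirmation, such as immunogold labeling scored against a secondary-only control.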